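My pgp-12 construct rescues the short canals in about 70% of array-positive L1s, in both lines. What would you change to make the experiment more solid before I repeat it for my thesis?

Assuming you're arguing that your gene acts in the canal cell, I'd add rescue with a cleaner promoter, such as the 785 bp upstream of the T28H11.8 start codon. The pgp-12 promoter can also be active in other tissues in the embryo, when canal outgrowth begins, so your rescue is consistent with cell autonomy but doesn't establish it. Check both promoters in whole embryos with an SL2-linked fluorophore, which would also show whether unrescued animals simply lack canal expression. T28H11.8 may come on too late for lumen initiation, so failed rescue would be ambiguous.

I'd also add blind scoring of array-negative siblings from the same plates. Rescue of 70% in two lines is already good, since arrays are mosaic and vary in expression, and the siblings give you a matched baseline. Image the canals first and check for the array afterwards, using a canal marker that is independent of it.

Run wild type and the uninjected mutant alongside, plus a line carrying the promoter and co-injection marker without the rescuing sequence. Include your gene's own promoter as a positive control and a hypodermal promoter as a comparison. Aim for about 50 animals per group on each of three days, report the lines separately, and add a third line if you have one.

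Stage tightly, because the canals are still extending during L1. Use larvae from a one to two hour hatch window, and score some L4s too, to see whether rescue lasts. Record canal length as a fraction of body length, with your cutoff for rescue set beforehand, so that partial rescue shows up.

Finally, cross one array into wild type, since overexpression can itself shorten canals. If it does, reinject at a fivefold lower concentration.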